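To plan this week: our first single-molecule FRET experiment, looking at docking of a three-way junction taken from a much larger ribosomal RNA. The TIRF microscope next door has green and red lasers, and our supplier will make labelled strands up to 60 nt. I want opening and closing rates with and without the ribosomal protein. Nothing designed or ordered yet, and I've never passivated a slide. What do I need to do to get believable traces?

Design and order the RNA first, since labelled strands take weeks. Use the ribosome structure to keep the whole protein site, and assemble three strands with arms of at least 10 to 12 base pairs. Put Cy3 and Cy5 on the arms that move together, aiming for distances either side of about 5.5 nm, and biotin on the third. Anneal with the biotin strand limiting, gel purify, and confirm protein binding by gel shift and bulk FRET.

While waiting, practise with your neighbours on a labelled DNA duplex. Clean and aminosilanise slides (quartz for prism TIRF), then coat with mPEG-SVA containing about 2% biotin-PEG, or buy them precoated. Add 0.2 mg/mL neutravidin, rinse, then add 20 to 50 pM RNA. Almost nothing should stick without neutravidin.

Image in 2 mM Trolox with RNase-free PCA/PCD, starting at 30 to 100 ms per frame. Use the red laser to distinguish open molecules from dead acceptors. Titrate magnesium until both states appear, then add protein well above its Kd.

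Collect a few hundred traces per condition with anticorrelated signals and single-step bleaching, and fit rates by hidden Markov modelling. Believe them if dwells span several frames and rates hold across days and laser powers. If protein-bound molecules bleach before opening, use time-lapse imaging or report an upper limit.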